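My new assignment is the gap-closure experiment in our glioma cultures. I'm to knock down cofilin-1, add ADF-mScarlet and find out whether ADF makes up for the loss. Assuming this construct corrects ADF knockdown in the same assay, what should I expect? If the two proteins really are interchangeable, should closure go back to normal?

Fixing its own knockdown proves a construct adequate for that task and dose, and nothing further. So closure might stay abnormal even if ADF can substitute. That happens with fluorescently tagged ADF in rat mammary tumor cells, for reasons still unsettled, and it's a risk in mine.

A rescue would be informative, but a failure would be ambiguous. I'll run knockdown-resistant, untagged ADF in parallel, check its self-rescue and blot both forms for ADF. Unless it also fails at an adequate level while cofilin-1 add-back works, I won't call cofilin-1 irreplaceable.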